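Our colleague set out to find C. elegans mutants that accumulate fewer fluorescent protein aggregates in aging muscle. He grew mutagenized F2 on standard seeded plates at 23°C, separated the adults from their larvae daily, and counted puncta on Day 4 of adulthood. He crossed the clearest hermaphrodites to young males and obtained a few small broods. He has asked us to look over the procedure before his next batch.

Most people would add more males, but sperm is only one limit on an old hermaphrodite's brood. Brief FUdR exposure, despite its sterilizing reputation, can raise the yield beyond mating alone. He should give the next batch 25 µM at 48 hours after bleaching, wash them onto seeded, drug-free plates at 72 hours, and cross his Day 4 picks to Day 1 males. The benefit is not widely confirmed, so he should first count offspring from his parent strain with and without drug and males, checking that puncta are unaffected.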